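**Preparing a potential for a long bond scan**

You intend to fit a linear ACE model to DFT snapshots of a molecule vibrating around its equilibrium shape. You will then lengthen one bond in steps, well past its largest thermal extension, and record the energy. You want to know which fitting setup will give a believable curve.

Fix the one-body terms to isolated-atom energies, E0(Z), calculated with your training settings. Fit forces together with the uncentered target E_total − Σ N_Z E0(Z), where N_Z counts atoms of element Z.

Mean-referenced and force-only fits have slightly lower test errors but extrapolate worse. For ethanol's O–H stretch, only the atom-referenced ACE fit follows DFT qualitatively. Mean referencing even produces a false energy drop along azobenzene's nonreactive torsion.

For another molecule, start here and compare about ten stretched geometries with DFT. Accept the small rise in test error.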